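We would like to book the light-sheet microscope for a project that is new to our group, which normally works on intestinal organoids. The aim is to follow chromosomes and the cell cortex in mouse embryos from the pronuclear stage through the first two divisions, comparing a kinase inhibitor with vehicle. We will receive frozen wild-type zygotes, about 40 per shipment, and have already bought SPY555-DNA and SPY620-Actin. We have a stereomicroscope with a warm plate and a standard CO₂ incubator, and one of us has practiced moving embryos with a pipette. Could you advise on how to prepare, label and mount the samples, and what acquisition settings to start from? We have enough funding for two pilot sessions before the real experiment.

Use the first pilot to establish labeling and normal cleavage under imaging, and the second to test the inhibitor. Rehearse thawing, zona removal and loading beforehand.

1. Thaw by the supplier's protocol and recover for two hours in equilibrated KSOM at 37°C and 5% CO₂. Handle in M2.
2. Remove the zona in acid Tyrode's, washing as soon as it dissolves, since zygotes can label much more strongly without it. The gain is uncertain, so leave a few intact to check.
3. Stain without oil for 1.5 hours with DNA probe at 1:1000 and actin probe at 1:2000, then image in 1:1500 of each.
4. Mount singly, as zona-free embryos are sticky and fragile, in open microwells without agarose, with temperature and gas control. Match DMSO, and avoid shared oil, which can absorb and transfer inhibitors.
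5. Start with minimal 561 and 640 nm power, 50 ms exposures and 2 µm steps every 10 minutes, adjusting on zona-free embryos to avoid saturation. Book 48 hours.
6. Keep ten stained and ten unstained incubator controls, half of each zona-free.

If imaged embryos lag, reduce the light. For scoring segregation errors, use three-minute intervals during mitosis.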